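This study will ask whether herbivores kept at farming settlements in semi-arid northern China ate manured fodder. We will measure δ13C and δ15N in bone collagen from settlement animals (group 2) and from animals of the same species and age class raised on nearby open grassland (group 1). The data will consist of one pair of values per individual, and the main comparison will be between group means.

A hasty result could credit farmers with manuring when their animals had merely eaten more weeds. In the region's ungrazed grassland, summer leaves of wild annual C4 herbs are on average about 2‰ higher in δ15N than those of biennial and perennial C3 herbs. Such forage can raise both collagen values at once. Our primary outcome will therefore be the δ15N difference left after accounting for it.

1. We will establish the offset locally, because results differ between laboratories and C3 plants sometimes come out higher. At several unmanured sites we will obtain δ13C, δ15N and nitrogen concentration for the main forage species, using existing data where suitable. Comparisons will be between plants growing together, since site baselines can differ by more than the offset.

2. We will calculate D as C4 minus C3 δ15N, weighting species by their likely contribution to dietary nitrogen. This weighting matters because the gap depends heavily on species.

3. After allowing for collagen's enrichment over diet, we will estimate each group's C4 fraction as f = (diet δ13C − C3 δ13C) / (C4 δ13C − C3 δ13C). If the forage nitrogen concentrations, N4 and N3, differ, we will replace f with f × N4 / (f × N4 + (1 − f) × N3).

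4. Taking the groups to share a baseline, we will predict the wild-forage difference as D × (f2 − f1), retaining the sign of D. We will omit the correction if D is tightly around zero. If D is unavailable or too noisy, we will report whether the conclusion holds under positive, zero and negative offsets.

5. We will subtract the prediction from the observed group 2 minus group 1 difference, propagating uncertainty in D, diet and group means into a 95% interval.

If that interval includes zero, we will conclude that wild forage is sufficient, without excluding crop fodder. If it lies clearly above zero, we will take manuring forward as a candidate alongside unrecognized baseline differences, dung-enriched pasture and physiological effects.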